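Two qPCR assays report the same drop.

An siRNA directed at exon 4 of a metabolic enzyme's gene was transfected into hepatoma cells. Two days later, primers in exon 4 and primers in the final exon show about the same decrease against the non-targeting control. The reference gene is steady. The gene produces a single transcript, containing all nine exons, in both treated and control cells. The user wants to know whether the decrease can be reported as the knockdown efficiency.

Yes, it can. Extra assays are needed when cells express several isoforms of a gene, since an siRNA against one often raises or lowers the rest, usually by a smaller amount. This gene yields one transcript, which leaves no isoform ratio to disturb. Both primer pairs are counting the same message, and they ought to agree. Calculate the remaining level as 2^(−ΔΔCt) against the non-targeting control, subtract it from one, and multiply by 100 for percent knockdown. Confirm the value in independent transfections and continue with the experiment.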